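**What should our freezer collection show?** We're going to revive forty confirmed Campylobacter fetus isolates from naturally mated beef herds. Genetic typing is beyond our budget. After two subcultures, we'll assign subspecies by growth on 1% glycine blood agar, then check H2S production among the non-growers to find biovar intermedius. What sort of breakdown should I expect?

**Best answer:** Notice that your second test sees only what the first lets through. If that first gate is set for the strongest responders, weaker ones disappear, and those remaining make the group look more clear-cut than it is. Immunologists run into this with HIV antibodies that block, say, only a third of a virus sample. Insisting on half-inhibition records that real activity as none.

For you, the response is inhibition by glycine, and the weak responders are tolerant venerealis. Nobody can give you the true proportions in advance, but expect your labels to favour subsp. fetus and undercount intermedius in particular. The traditional cutoff probably contributes to that biovar's frequent misidentification.

The fact you need is that venerealis can grow at up to 1.1%, so colonies at 1% don't demonstrate fetus. I'd use duplicates at 0, 1.0, 1.1, 1.2, 1.3 and 1.5%. That series isn't validated, so borrow genetically typed fetus, venerealis and intermedius controls to check it. Test H2S and selenite on everything. Isolates positive for both are presumptive intermedius if growth stops at or below 1.1%, and presumptive fetus only if it continues higher.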